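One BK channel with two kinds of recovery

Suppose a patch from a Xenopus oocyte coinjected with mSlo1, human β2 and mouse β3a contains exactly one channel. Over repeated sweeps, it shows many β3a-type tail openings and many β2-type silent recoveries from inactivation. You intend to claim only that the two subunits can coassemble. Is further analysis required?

Injected ratios need correcting when they stand in for channel composition, as in testing random mixing against segregation. In oocytes, human β2 outcompetes mouse β3a roughly sixfold per unit of cRNA, so that work requires excess β3a and a fitted effective ratio.

Your inference uses no ratio. One channel repeatedly displays both subunits' signatures, which shows that it contains both. Unequal incorporation affects how often you find such a channel, but leaves this one's evidence intact. Present sweeps of each kind and report coassembly without a ratio correction.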